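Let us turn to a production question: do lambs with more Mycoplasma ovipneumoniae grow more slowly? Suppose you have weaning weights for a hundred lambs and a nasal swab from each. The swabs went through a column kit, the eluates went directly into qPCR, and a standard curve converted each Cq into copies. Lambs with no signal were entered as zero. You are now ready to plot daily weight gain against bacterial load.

Before you draw that plot, ask what a zero means. Column-purified nasal DNA can inhibit the reaction so badly that an infected lamb reads as empty. If runny noses give more inhibitory extracts, your sickest lambs could even appear to have the least infection.

So measure every sample again, zeros included, both as eluted and diluted one in ten. Be prepared for the number of specific positives to grow severalfold. Take the diluted Cq and subtract the undiluted Cq. You expect roughly 3.3. A much smaller answer, or amplification in the diluted well alone, marks inhibition. For those lambs, read copies from the diluted well and multiply by ten, then use another dilution or a spike to check that the inhibition has gone. Where there is none, keep the undiluted value. The size of this effect is not well established across assays, so your own plates must settle it.

Even then, you have measured nasal shedding, and most carriers may still read zero. To relate growth to carriage, sample the nasopharynx, where target is more plentiful and extracts are cleaner.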